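A crosslinking curve can dip below zero. When peroxidase and peroxide are added to tissue matrix for gel making, the matrix's native fluorescence fades, possibly by oxidation, and masks the light from new crosslinks. Controls without peroxide don't capture this.

Backgrounds can also rise. In single-molecule work under blue excitation, the receptor drug BINA obscures bursts from labelled protein, probably by emitting light itself. A protein-free blank shows this only if it contains the drug. Both assays need a blank that has had the full treatment.

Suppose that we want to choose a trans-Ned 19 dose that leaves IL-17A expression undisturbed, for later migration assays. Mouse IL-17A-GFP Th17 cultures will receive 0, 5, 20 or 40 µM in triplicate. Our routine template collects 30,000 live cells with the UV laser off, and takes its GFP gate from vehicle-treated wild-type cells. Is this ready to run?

Those wild-type cells are another blank that has missed the treatment. As with BINA, expect any error to be added light: trans-Ned 19 can register in the GFP channel without the UV laser. Negatives crossing the gate would mimic dose-dependent induction in all three wells, and we might reject a usable dose. Amend the template first.

1. Give GFP-negative cells vehicle and each of the three concentrations.
2. Match their activation, exposure, washes and acquisition to the reporter cultures.
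3. Place a cutoff at each control's 99.5th percentile.
4. Apply it only to reporter cells given that concentration, and then compare doses.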